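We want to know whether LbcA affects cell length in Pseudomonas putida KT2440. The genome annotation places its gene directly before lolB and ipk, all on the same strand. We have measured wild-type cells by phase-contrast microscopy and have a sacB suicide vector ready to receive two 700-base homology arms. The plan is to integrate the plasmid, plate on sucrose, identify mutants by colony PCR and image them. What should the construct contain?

Start with how a colony reaches the screen. A second crossover removes the vector and leaves either allele, and the cell must then grow. If r is the chance of leaving the mutant allele and w is that cell's relative chance of forming a colony, the mutant fraction is

f = rw / (rw + 1 − r).

Equal arms ideally give r = 1/2, so f = w/(1 + w). A harmless allele appears in about half the segregants, and a lethal one never appears. For no mutants among n independent segregants, solving (1 − f)^n = 0.05 gives a 95% upper bound near 3/n.

However, w reflects everything the edit changes, including expression of the essential lolB and ipk. An in-frame deletion preserves translational coupling, but it can remove an internal promoter or destabilize the transcript, even with terminal codons retained. Thus w can be zero for a dispensable target, and further screening cannot help.

The allele should therefore supply downstream transcription itself. Precedent agrees: in P. aeruginosa, this gene resists in-frame deletion but accepts a gentamicin cassette, only in the operon's direction. The design follows.

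1. Put aacC1, with its own promoter, between the arms, pointing toward lolB.
2. Include no terminator after it, which rules out omega interposons.
3. Preserve the lolB ribosome-binding site and start codon, including any overlap with lbcA.
4. Counterselect on sucrose plus gentamicin to eliminate wild-type revertants.
5. Confirm loss of the vector and every intact lbcA copy, since single crossovers are also resistant.
6. Retain the cassette, since excision removes its promoter.

The precedent is qualitative, promoter rescue is untested, and transfer to P. putida is an inference. Compare lolB and ipk transcripts with wild type, and attribute a length change to LbcA only if lbcA alone, supplied in trans, reverses it.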